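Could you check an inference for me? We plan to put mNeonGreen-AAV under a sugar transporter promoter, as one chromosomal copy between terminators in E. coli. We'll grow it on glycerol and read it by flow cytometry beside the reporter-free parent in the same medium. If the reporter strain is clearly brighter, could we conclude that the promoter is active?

Autofluorescence is the usual worry, but your parent strain accounts for it. More interesting is that your tag earned its reputation on plasmids, and expectations formed where supply is plentiful run high where it is scarce. At single copy, AAV can erase even a strong promoter's signal, probably by getting the protein destroyed before it matures.

To mislead you, though, that loss would have to explain your result, and degradation cannot create fluorescence. So yes, compare the strains as planned and call the promoter active.

Darkness would be another matter. Labs report mixed results, so you would check it against an untagged strain and try the slower ASV tag, which gives mNeonGreen a half-life of about an hour. A bright result needs neither step.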